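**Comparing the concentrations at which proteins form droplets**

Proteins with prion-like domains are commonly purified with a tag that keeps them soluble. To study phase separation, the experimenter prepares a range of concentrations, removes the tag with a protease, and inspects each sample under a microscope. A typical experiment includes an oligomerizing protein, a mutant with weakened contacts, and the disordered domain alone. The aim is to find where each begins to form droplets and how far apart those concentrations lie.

It is natural to score samples once digestion is complete, but condensation can be far slower than cleavage. Weakly interacting constructs may stay clear for 10–12 hours at concentrations that ultimately produce droplets, and may appear monomeric by size exclusion for most of that period. Early scoring thus exaggerates the differences between constructs. Use the following procedure.

1. Concentrate the proteins with their tags on. Where possible, take the weak constructs to at least 300 µM.
2. Add protease, seal the chambers immediately to prevent evaporation, and maintain a constant temperature. Verify cleavage separately, for example on a gel.
3. **Incubate for at least 12 hours and compare all constructs at one common time, chosen to suit the slowest.** Earlier images are useful for kinetics.
4. Image again, for example at 24 hours. If droplets have appeared at lower concentrations, prolong the incubation.
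5. Confirm that late objects are round droplets, since fibrils and aggregates can also develop.
6. Report each threshold as lying between the highest clear concentration and the lowest containing droplets. Specify the time, temperature and buffer.
7. Describe the threshold as apparent unless equilibrium has been demonstrated, for instance by a stable supernatant concentration that does not depend on total protein.

When only early images exist, state that no droplets had appeared by that time and that the threshold is undetermined. Neither a lower bound nor a fold change is justified, because the threshold may fall within the range that looked clear. Reimage samples that have stayed sealed, or repeat the series overnight.

The evidence for these timings comes from a single family of constructs under one set of conditions. Slow nucleation is the likely but unproven explanation, and 12 hours may fall short of equilibrium. Conversely, many proteins condense within minutes, and a short incubation is appropriate once a time course shows that their thresholds are stable.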